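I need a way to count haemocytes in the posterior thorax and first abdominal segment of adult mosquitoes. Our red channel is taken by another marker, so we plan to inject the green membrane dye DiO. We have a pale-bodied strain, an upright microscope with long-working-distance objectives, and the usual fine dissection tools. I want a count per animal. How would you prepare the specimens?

Start from the fact that your cells sit against a bulky tissue which you would have to break to expose them. A stain's preference for one cell type may hold only while the others are undamaged. Opening a specimen for a clearer view can then produce a brighter background and fewer recognisable cells.

The bulky tissue here is flight muscle. Should its torn fibres take up DiO, a dissected preparation would understate both populations. Whether DiO does so needs testing, as does its selectivity for haemocytes.

With CM-DiI, the outcome is known: disrupted flight muscle incorporates the dye and obscures haemocytes in just these regions, and counting through the intact cuticle reveals more in the first segment. I would begin with whole animals for your dye too. Make a small injection puncture away from the counting area. After labelling, cold-anaesthetise the mosquito and secure it back upwards, wings out of the way, without flattening the thorax. Focus through the cuticle and count between fixed landmarks, accepting that deep cells may escape you.

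For the first few animals, follow this with dissection and a second count. If DiO shares the problem, you should find green fibres and fewer cells. Unless those pairs show that cutting is harmless, keep the mosquitoes whole for counting.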